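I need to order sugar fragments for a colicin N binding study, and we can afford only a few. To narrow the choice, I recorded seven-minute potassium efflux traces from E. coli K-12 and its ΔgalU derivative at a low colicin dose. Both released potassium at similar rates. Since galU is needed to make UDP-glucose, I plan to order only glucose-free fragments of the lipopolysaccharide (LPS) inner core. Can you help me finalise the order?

An efflux trace arises when colicin molecules find enough receptor to enter cells and open pores, and enough can be very little. At 100 colicin molecules per cell, just 1% of a cell's million LPS molecules would be a hundredfold excess. GalU supplies the glucose donor, whereas WaaG attaches the glucose. Losing the supply can leave some receptor intact, so your traces do not justify dropping glucose from the order.

First run the parent, ΔgalU, ΔwaaG and ΔwaaF at the same dose and duration, in at least three independent runs. Zero each trace at addition, subtract untreated drift, and divide each mutant's initial slope by the parent's. Expect both transferase deletions to match their untreated controls. Do not substitute a growth test, in which ΔgalU and ΔwaaG can both look partly sensitive.

If ΔwaaG stays flat while ΔgalU responds, include glucose-containing fragments and keep a glucose-free one for comparison. Residual receptor is a plausible explanation that still needs measuring, so also examine the ΔgalU LPS, remembering that a gel can miss a small fraction.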